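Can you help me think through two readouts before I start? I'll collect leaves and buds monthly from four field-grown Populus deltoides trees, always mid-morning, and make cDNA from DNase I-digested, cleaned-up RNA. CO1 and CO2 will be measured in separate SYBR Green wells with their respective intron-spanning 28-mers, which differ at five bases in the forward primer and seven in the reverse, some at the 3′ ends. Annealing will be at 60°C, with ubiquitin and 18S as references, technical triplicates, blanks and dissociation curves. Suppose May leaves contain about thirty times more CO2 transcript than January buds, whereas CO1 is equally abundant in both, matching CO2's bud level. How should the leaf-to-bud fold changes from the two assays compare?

The detail that matters with two close paralogues is where the primer mismatches sit, because SYBR Green reports any product, and the abundant CO2 cDNA in May could in principle inflate the CO1 reading. Your pairs differ at five bases in one primer and seven in the other, including 3′ positions. That many mismatches substantially weaken annealing at 60°C, even for 28-mers, and polymerase extends mismatched 3′ ends poorly. Both primers would have to misprime to generate an amplifiable product from the wrong gene.

Consider how much leakage it would take. With CO2 in thirtyfold excess, the CO1 assay would need to detect it at roughly 3–4% of the efficiency of its own target to show a false twofold rise. That is a delay of only about five cycles, and twelve mismatches with 3′ differences should delay it far more, if it amplifies at all. Even leakage of one part in a thousand would add only about 3% to the May CO1 signal. In buds, where the transcripts are equal, the effect is smaller still. Cross-amplification will not change this comparison.

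The CO2 assay should therefore give a leaf-to-bud ratio of about 30, and the CO1 assay a ratio of about 1. With near-doubling each cycle and normalisation to steady references, CO2 will cross threshold about 4.9 cycles earlier in May leaves than in January buds, while CO1 will show essentially no shift. Each assay should give a single dissociation peak, with clean blanks.

Calculate each fold change within its own assay, average the technical triplicates, and use the four trees as your biological replicates. You should see CO2 strongly enriched in May leaves and CO1 level between the two samples.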